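In the urothelium of human ureter organ cultures infected with BK polyomavirus, APOBEC3 staining lags well behind viral protein expression. At day 14, large T antigen and VP1 are widespread, yet APOBEC3 is almost undetectable. By day 21, it is widespread around late-stage infected cells being extruded from the surface, mostly in neighbours that lack viral proteins. Fixing as soon as infection looks established misses the response, and scoring only virus-positive cells misses most responding cells. Be alert whenever you use a viral marker to choose when and where to measure a host response, especially in tissue that allows only one harvest.

In differentiated urothelial cell cultures, interferon signalling through Janus kinases drives the induction of APOBEC3A, but does not account for that of APOBEC3B. A possible explanation for the late, focal pattern in tissue is that interferon is released only once infection damages cells, and reaches only those nearby. Alternatively, some neighbours could be responding to their own undetected infection.

Fix organ cultures at about day 21 rather than day 14. This gives far more APOBEC3 signal while infected cells remain plentiful. A workable way to confirm the stage is to look for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving the surface. Co-label APOBEC3 with VP1 or large T antigen, and include antigen-negative neighbours in your scoring.

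Day 21 is a working point rather than an established optimum. Not every organ culture shows extrusion, and the pace of lysis in cell cultures varies by weeks to months. Before committing scarce tissue, fix infected and mock pieces from one donor at days 14 and 21, and stain them alongside a positive control. Keep day 21 if APOBEC3 around extrusion sites exceeds both day 14 and mock. If viral proteins are present without extrusion or APOBEC3, a later harvest is the first thing to try.

Induction by day 21 also holds in differentiated urothelial cell cultures, where APOBEC3A is found mostly in antigen-negative cells. APOBEC3 can occur in antigen-negative cells in the infected patient bladder too, although that says nothing about timing. The response is not identical in every model: infected immortalised HBLAK cells induce APOBEC3B without detectable APOBEC3A. With another virus, tissue or host protein, run a time course that extends into visible cell damage before choosing a harvest day.

For BK-infected ureter cultures, plan the harvest for about day 21, and do not call APOBEC3 absent until you have examined the cells around late-stage foci.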